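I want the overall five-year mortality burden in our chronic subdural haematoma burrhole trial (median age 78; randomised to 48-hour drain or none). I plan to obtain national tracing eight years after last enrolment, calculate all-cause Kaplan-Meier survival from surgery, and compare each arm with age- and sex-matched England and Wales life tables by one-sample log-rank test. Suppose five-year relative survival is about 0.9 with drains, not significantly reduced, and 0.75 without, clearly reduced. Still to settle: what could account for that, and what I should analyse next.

At about 78, population mortality is roughly 5 to 6% a year and rising, giving five-year survival near 0.68. Relative survivals of 0.9 and 0.75 then imply observed survivals of about 0.61 and 0.51, or roughly 7 and 17 extra deaths per hundred patients. Tracing eight years after last enrolment covers the whole period.

Early postoperative deaths could leave a lasting deficit, because cumulative relative survival stays depressed even after mortality returns to normal. Producing 0.75 that way would require losing about a quarter of patients early, whereas 30-day mortality is plausibly around 3 to 8%, against an expected 0.5%. That could explain much of the drain arm's shortfall but only a minority of the other's. These deaths also belong in an overall burden estimate, so counting from surgery is correct.

The timescales suggest where the remainder arises. The drain acts for two days and recurrence mostly occurs within three months, but the consequences of reoperation, immobility and lost independence can persist for years. Frailty also separates these patients from life-table peers, although randomisation should distribute it similarly between arms.

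A significant deficit in one arm and none in the other does not itself establish a treatment difference. With, for illustration, 100 patients per arm, the ten-point gap would carry a 95% margin of roughly 14 points. Likewise, 0.9 does not demonstrate normal survival.

The likeliest reading is real excess mortality from the haematoma and underlying frailty, partly reduced by drainage through fewer recurrences and better recovery. The next analysis should compare the randomised arms directly by intention to treat, reporting the five-year survival difference and hazard ratio. Excess mortality should then be split into the first 30 days, the period to six months and later years, with a descriptive analysis of six-month survivors. Causes of death, recurrence and discharge disability can then help explain when and why the gap opens.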